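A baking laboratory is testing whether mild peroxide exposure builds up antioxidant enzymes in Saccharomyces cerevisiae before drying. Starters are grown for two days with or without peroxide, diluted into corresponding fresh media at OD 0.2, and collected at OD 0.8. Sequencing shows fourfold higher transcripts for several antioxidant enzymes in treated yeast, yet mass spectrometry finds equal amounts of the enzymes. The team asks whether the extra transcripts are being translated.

Question 1. The yeast doubled only twice after leaving two-day starters. Why does that matter?

Answer. The inherited share of biomass is f = 0.2/0.8, or one quarter. Short-lived transcripts describe the present culture, whereas stable enzymes also record the starter. Crucially, untreated yeast make antioxidant enzymes as glucose runs out and they turn to respiration. The treated starter may have destroyed its peroxide long before, and could even finish with less enzyme. Matching the media therefore cannot guarantee an uninduced control.

Question 2. How could the team tell whether normal translation fits these data?

Answer. Above all, they should assay the enzymes in each starter separately. Stationary-phase expression data from both media are second best. General starvation markers cannot settle the matter, since particular enzymes can be induced independently of them.

Call the treated and control starter levels T and C, with steadily growing untreated yeast set to 1. For a constant transcript ratio r, a stable enzyme's expected ratio is [fT + (1 − f)r] / [fC + (1 − f)]. Supposing T = 3 and C = 12, an r of 4 gives 3.75/3.75, so the induction is invisible.

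They should also see whether both harvests are rich in enzyme although control transcripts are scarce. With isobaric labeling, standardizing RNA and protein log ratios separately helps allow for compressed ratios.

Question 3. What would decide the issue, and what can be said now?

Answer. Carryover is only an inference until they resample after longer growth, preferably from exponential starters. Bringing the control's surplus under 10% requires log2[(C − 1)/0.1] doublings, about seven in this example. Enzyme ratios should then move toward transcript ratios. A lasting gap, rapid enzyme turnover, or starter levels that cannot explain the result would favor post-transcriptional control. For now, they can report induced transcripts and no detectable protein change after two doublings, with carryover a plausible reason.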